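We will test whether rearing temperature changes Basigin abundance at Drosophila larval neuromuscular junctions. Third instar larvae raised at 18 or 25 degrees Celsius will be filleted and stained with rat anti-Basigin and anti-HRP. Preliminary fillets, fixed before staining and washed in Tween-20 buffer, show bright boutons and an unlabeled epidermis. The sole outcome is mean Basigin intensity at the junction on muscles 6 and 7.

Fix both groups first, as usual and under identical conditions, and then apply the primary. This order becomes a problem when epidermal Basigin is wanted, because that signal can vanish while boutons remain bright, and recovering it calls for live incubation. Our only outcome is neuromuscular, where conventional staining is adequate, so the unlabeled epidermis requires no action. We will retain Tween-20 and avoid Triton X-100, as recommended for this antibody. Junctions will be outlined using HRP, imaged at constant settings and compared after background subtraction, with each larva as one replicate.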